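Many processes give their best output at moderate drive and less beyond it. A liquid-nitrogen mill grinds dried root with a magnetically driven impactor, and its highest rate can leave coarser powder than an intermediate one. Possibly the field reverses before each stroke finishes. Grinding longer doesn't help, and only comparing rates reveals what the mill can do.

The same caution applies to bookings of our UV source such as this one.

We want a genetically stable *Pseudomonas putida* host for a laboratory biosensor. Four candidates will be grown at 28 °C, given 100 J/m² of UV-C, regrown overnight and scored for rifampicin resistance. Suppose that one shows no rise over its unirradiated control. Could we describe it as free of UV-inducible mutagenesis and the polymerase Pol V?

Here a capacity is judged from one extreme setting, where performance may already have collapsed. Dose corresponds to impact rate, and mutant frequency to fineness. The decline probably reflects excessive killing, so your apparently stable host could simply be the most easily killed.

Neither claim would be supported. Pseudomonads that look unresponsive at 100 J/m² can show roughly 5- to 60-fold induction at 5 J/m², and UV sensitivity is compatible with carrying several Pol V operons. Establish Pol V status genetically. Before choosing a host, test all four at 0, 2, 5, 10, 20 and 100 J/m², measure survival straight away, and compare their strongest responses across the series.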